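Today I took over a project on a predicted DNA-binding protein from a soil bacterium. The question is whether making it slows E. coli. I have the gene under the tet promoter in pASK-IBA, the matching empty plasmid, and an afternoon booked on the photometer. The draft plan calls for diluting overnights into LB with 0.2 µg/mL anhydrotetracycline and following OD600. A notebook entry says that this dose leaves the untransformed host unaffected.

That notebook entry does not clear the plan. Cells with an empty tet vector can be slowed by inducer given at inoculation although untransformed cells tolerate it. I could then blame my protein unfairly, or miss its effect against a struggling control. The main change is to wait until OD600 0.5 before inducing.

I will grow construct, empty vector and antibiotic-free untransformed cells from 0.05, using three independent cultures of each. As each reaches 0.5, half gets 0.2 µg/mL inducer and half gets solvent. Readings follow every half hour for four hours, diluted into the linear range.

My endpoint is two hours. I will count doublings as log2(endpoint OD / induction OD), then subtract each solvent value from its induced partner. A more negative difference for the construct than for the vector means inhibition.

The density of 0.5 is not established for every host, so I must see overlapping vector curves. Failing that, I will delay induction further and check that protein still appears. A microscope check will catch filamentation.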